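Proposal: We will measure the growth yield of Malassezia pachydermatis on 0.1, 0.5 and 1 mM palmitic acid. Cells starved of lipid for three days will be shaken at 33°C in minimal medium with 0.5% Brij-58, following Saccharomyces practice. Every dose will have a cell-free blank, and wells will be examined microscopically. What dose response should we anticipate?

Review: Palmitic acid aggregates could be mistaken for cells, but the blanks and microscopy cover that. The weaker point is that all doses depend on one solubiliser, adopted from another species. An additive common to every condition is easily assumed to be neutral, yet if it is unsuitable it can erase the whole response.

Here that additive is Brij-58. For unknown reasons, starved M. pachydermatis fails to grow in it even on 1 mM palmitic acid, although the evidence covers one strain and is thinner than for M. furfur. I expect no growth at any dose, wrongly suggesting that palmitate cannot be used.

Please substitute Tergitol NP-40 (not Nonidet P-40), in which this acid supports efficient growth. Prepare 1, 5 and 10 mM stocks in 10% Tergitol, warm and filter them, and rewarm before diluting tenfold, so that every well has 1% detergent. Add a zero dose, which should stay clear because Tergitol alone supports no growth.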